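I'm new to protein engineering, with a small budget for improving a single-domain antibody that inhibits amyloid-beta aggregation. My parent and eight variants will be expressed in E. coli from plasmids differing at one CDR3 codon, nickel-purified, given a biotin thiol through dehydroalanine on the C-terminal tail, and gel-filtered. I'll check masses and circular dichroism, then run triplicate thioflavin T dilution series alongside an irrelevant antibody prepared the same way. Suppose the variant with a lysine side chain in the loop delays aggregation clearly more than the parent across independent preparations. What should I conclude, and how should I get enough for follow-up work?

A reproducible difference here would most plausibly come from the lysine itself. Dehydroalanine chemistry can give incomplete conversion and mixed stereoisomers, but yours takes place on a tail shared by every construct. The loop lysine is genetically encoded, so it is ordinary L-lysine and will be the same in a larger batch. Mass checks, circular dichroism and gel filtration make unequal labelling, gross misfolding and antibody aggregates unlikely explanations, while independent preparations argue against a lucky batch.

The larger risk is reading a longer delay as tighter binding. Amyloid-beta is negatively charged near neutral pH, so an added positive charge could help through general attraction. An inactive irrelevant antibody would exclude a generic protein or biotin effect, though it would not separate attraction from a specific new contact.

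Your dilution series offers a clue to mechanism. When antibody is about as plentiful as peptide, it can slow aggregation simply by holding monomer. At a tenth of that amount, there is too little to remove much monomer, so a strong remaining delay would suggest action on scarcer targets such as nuclei, fibril ends or catalytic surfaces. Competition with thioflavin T would mainly lower the signal, making it a poor explanation for a clear shift in the half-time of normalized curves.

I would conclude with reasonable confidence that this substitution improves inhibition under your assay conditions, leaving affinity and mechanism open. To get more, grow a larger E. coli culture with the same plasmid and use the same purification and tail modification, which also avoids leaving a reactive cysteine free to form dimers. Your present yield per litre will tell you how many flasks you need, and you have no reason to pay for synthesis or a new construct.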